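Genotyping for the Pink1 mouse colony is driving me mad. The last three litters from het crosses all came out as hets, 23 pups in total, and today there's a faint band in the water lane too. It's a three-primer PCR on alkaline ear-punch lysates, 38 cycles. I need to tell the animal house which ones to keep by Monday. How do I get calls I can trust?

Treat all 23 calls as invalid and repeat them with clean reagents. The likeliest cause is carryover of old PCR product, which 38 cycles can amplify enough to make everything look heterozygous. The chance of 23 real hets in a row is about one in eight million.

Replace the water, master mix, primer dilutions, and both lysis and neutralization buffers. Order new primers today in case the stocks are affected. Set up on a bench cleaned with 10% bleach, away from gels, using filter tips and pipettes that have never handled PCR product. The lysates may be contaminated too, so take fresh punches if you can, cleaning the punch with bleach and rinsing between animals. Ethanol alone won't remove DNA.

Run the wild-type and knockout reactions separately, which removes competition between products, and drop to 30 to 32 cycles with about 1 µL of lysate. Test the controls first: known wild-type, het and knockout DNA from before the trouble started, water, and a lysis blank with no tissue. A band in water implicates the PCR reagents or setup, while one only in the lysis blank implicates the extraction. A fuzzy band below 100 bp is probably primer dimer, but that wouldn't explain your hets. If the blanks are clean and known homozygotes still give both bands, check the primers and try an annealing gradient.

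Once the controls behave, type the pups twice independently and accept only matching calls. Expect roughly six wild types, eleven or twelve hets and six knockouts, with plenty of scatter. Include the parents, because a knockout mistakenly paired with a wild type really would give all hets.

If the controls still fail, borrow another lab's bench and reagents, or send fresh tissue to a service such as Transnetyx, checking turnaround first. Ask the animal house now to hold any unresolved pups past Monday, since a few extra cage days cost far less than culling your knockouts.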